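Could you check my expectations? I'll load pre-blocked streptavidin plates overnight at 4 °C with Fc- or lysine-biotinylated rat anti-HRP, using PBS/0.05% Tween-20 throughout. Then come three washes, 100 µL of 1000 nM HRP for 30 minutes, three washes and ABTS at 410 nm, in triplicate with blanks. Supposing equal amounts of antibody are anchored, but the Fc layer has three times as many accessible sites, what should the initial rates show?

I start with what sets the amount of enzyme retained. At 1000 nM, 100 µL holds 100 pmol of HRP, against roughly a picomole of sites or less. Depletion is negligible, and an ordinary nanomolar antibody should approach saturation within 30 minutes. With the same binding sites on both layers, wash losses should be proportionally similar.

Could antibody or that much HRP simply stick to the wells? To pull a threefold ratio down to twofold, background would have to equal the entire specific signal of the lysine layer. With pre-blocked plates, Tween throughout and three washes, I expect far less, and no-antibody wells given the same HRP will measure the enzyme's share.

I also wonder whether the colour could develop too quickly. A well-loaded surface can drive ABTS out of the linear range within minutes, which would compress an endpoint comparison, but prompt kinetic readings avoid that.

I therefore expect the blank-subtracted initial rate to be about three times higher in the Fc wells. I would start reading immediately after adding substrate and fit the early linear portion.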